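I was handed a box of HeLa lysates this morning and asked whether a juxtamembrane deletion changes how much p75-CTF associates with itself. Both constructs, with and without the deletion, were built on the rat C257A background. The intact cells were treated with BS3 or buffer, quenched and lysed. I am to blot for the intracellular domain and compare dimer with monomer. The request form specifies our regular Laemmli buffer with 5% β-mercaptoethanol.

Does this dimer need special handling? It would if I were measuring the Cys257 disulfide. In that experiment, full reduction removes the dimer, while leaving reductant out can smear the fragment and hide monomer, probably in aggregates. That is when 1% β-mercaptoethanol is worth trying.

These constructs both have alanine at position 257, though, so there is no transmembrane disulfide to preserve. The pairs I am looking for were captured by BS3, whose amide links and spacer are not cleaved by reducing agents. Cutting back the reductant would gain me nothing, and full reduction helps remove stray disulfides that could confuse the picture.

I will follow the form and use 5% β-mercaptoethanol, heating every tube in the same way. Each cross-linked sample will run beside its buffer-only control so I can see which upper bands depend on BS3. From an unsaturated exposure, I will divide dimer signal by monomer signal and compare constructs at similar expression levels. Since cross-linking captures only some pairs, I will report the result as relative association.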